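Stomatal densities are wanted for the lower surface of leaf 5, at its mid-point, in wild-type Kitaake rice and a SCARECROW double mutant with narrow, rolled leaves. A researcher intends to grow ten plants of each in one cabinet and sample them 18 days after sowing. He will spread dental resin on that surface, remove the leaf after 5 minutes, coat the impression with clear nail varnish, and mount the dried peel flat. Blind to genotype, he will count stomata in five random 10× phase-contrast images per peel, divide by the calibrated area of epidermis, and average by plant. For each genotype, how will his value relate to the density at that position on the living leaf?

My first question is whether the resin could miss stomata on a narrow, rolled leaf. To create a substantial false deficit, it would have to skip many stomata while still recording convincing epidermis around them. Dental resin flows into fine relief before setting, and rice stomatal complexes are tens of micrometres long and recognisable whether open or closed. Rice leaves also usually roll with the lower surface outward, leaving it accessible. Poor contact would show up as bubbles or blank patches without cell outlines, which he can exclude from the measured area. Papillae might obscure the odd complex, but I see little reason for a large, selective loss.

Could the area change? The resin sets on the attached leaf, so wilting hardly enters into it. Flattening a rolled surface largely preserves its area, and varnish shrinkage should amount to roughly a few percent, similarly for both genotypes. Dividing by epidermal area also handles a narrow leaf that doesn't fill the image.

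I expect his value to closely match the living density at that position in both genotypes, within sampling scatter and small replica errors. A markedly lower mutant value would mean that there really are fewer stomata per unit area there.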